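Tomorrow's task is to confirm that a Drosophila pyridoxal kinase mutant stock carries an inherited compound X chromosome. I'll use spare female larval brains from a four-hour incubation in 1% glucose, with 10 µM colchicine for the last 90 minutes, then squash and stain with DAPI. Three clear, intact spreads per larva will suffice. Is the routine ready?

I'm relying on a standard preparation in metabolically abnormal tissue, which may respond incompletely. That matters when an answer needs plentiful cells or equal treatment effects across groups.

These mutants in glucose do resist colchicine, with about 40% of mitotic cells keeping spindles. For breakage scoring I'd add 1.7 mM tyrosine throughout, which roughly halves resistance without the suppression of breakage that pyridoxal phosphate causes.

But an inherited chromosome is present whether or not a cell arrests. Escaping cells can't change the karyotype of those that remain, and I need only three. I'll run the routine unchanged, without tyrosine, and read the first three clear, intact spreads from each larva.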